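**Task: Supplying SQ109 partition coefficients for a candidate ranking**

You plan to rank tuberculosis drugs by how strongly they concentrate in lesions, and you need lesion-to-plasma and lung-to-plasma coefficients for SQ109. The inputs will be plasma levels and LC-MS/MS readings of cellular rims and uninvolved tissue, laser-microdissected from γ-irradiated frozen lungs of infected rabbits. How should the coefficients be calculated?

Most people would divide straight by plasma, trusting the calibrators and deuterated standard. However, microdissected SQ109 sits roughly tenfold below homogenates for cellular lesions and 2.5-fold below for uninvolved lung, so the coefficients shrink unequally. The reason remains unclear, and careful handling won't close the gaps.

Obtain unirradiated, anatomically matched homogenates from the same rabbits. Fit a homogenate-to-microdissection ratio for each tissue, and check that it holds across animals and times. Multiply each reading by its tissue's ratio, divide by plasma, and enter those coefficients in the ranking.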